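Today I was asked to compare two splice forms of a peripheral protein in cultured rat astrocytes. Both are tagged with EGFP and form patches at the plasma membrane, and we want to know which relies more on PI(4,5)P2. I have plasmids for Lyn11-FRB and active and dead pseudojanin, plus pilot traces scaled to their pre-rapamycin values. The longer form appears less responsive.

Ranking the responses assumes that each form still has its usual membrane pool to lose. If the anchor has already dislodged much of the longer form, it could merely look resistant. Scaled traces cannot tell me, and neither can dead enzyme delivered with the same anchor. Support for this effect is limited, so it is only a possibility to test.

For each form, I'll prepare three untreated dishes: protein only, anchor added, and anchor plus phosphatase. I'll equalize expression, DNA and imaging time, and leave out lipid reporters. Then I'll examine the patches and compare L = 100 × mean membrane/(mean membrane + mean cytosol) directly, with free EGFP marking the bottom of the range.

Should the anchor depress L, I'll try another tether, verifying both baseline recovery and reporter release.

Any weak responder also gets around 14 hours with constitutive 5-phosphatase IV and no anchor, beside inactive-enzyme and protein-only dishes. Separate reporters must show PI(4,5)P2 depleted and phosphatidylserine retained. Displacement specific to active enzyme would argue against calling that form lipid independent.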